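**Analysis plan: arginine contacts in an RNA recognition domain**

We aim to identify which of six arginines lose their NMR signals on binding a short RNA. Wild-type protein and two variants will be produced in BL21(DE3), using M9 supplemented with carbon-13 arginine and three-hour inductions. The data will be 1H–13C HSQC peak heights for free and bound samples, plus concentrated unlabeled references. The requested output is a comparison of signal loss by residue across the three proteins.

**Sample requirement.** A missing peak is informative only if it was strong before binding. All cultures will therefore receive 100 mg/L of free arginine, 30 minutes before induction. We will not use the 30–50 mg/L predicted from biomass and feedback inhibition. Enrichment rises sigmoidally, from low values at 40 mg/L or less to over 85% at 80–120 mg/L. Intermediate doses would let small culture differences produce large intensity differences that resemble effects of the mutations. Any shortage will be met by reducing volume.

**Quality check.** Because this dose response has not held uniformly across laboratories, each batch will be assessed without RNA. We will average 0.011 × R/s over arginines, with R the labeled-to-reference Cδ–Hδ height ratio and s the mean methyl ratio. Reference peaks near the noise will be excluded. Poor enrichment will trigger a 40–160 mg/L dose series and a new preparation.

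**Comparison.** Bound-to-free height ratios will be calculated within each batch, corrected for dilution and scan count. Undetectable peaks will be reported as upper limits.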